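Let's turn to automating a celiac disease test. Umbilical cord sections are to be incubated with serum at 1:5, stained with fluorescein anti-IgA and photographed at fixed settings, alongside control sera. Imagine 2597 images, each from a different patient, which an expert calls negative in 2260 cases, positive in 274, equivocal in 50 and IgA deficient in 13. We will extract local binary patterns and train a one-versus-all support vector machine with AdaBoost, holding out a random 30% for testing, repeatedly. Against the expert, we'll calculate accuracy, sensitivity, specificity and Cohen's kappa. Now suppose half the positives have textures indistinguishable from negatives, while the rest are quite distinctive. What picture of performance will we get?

I first wonder whether preparation could give the classifier a misleading cue. Serum at 1:5 can add background, fluorescein fades under illumination, and section folds add texture. Cord contains little IgA of its own, however, and local binary patterns largely ignore uniform brightness changes. To rescue the hidden positives, an artefact would have to track their labels, which contradicts their being indistinguishable in texture. Each image also comes from a different patient, so the split cannot leak patient identity.

Next I consider whether the negative majority could flatter the results. Calling everything negative already gives 87% accuracy, so accuracy alone would mislead. But that classifier would have zero sensitivity and zero kappa, and both are being reported. The imbalance would have to fool those measures too, and it won't.

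I expect the roughly 137 distinctive positives to be learned and the other 137 to be called negative, since they are buried among 2260 lookalikes. Boosting cannot supply missing information, and reweighting could recover them only by mislabelling many negatives. If the 63 equivocal and IgA-deficient images are also called negative, accuracy is 2397/2597, about 92%. Chance agreement is then about 83%, making kappa roughly 0.55. Even getting all 63 right would lift these only to about 95% and 0.72.

So I expect roughly 92 to 94% accuracy, specificity near 100%, sensitivity for positives near 50%, and kappa around 0.55 to 0.65. With about 82 positives per test set, sensitivity will move by several points between splits, while the four or so IgA-deficient cases will say little about that class. Taken together, the measures will give a fair picture of a classifier that rarely raises a false alarm but misses half the expert's positives, making it inadequate as a standalone screen.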